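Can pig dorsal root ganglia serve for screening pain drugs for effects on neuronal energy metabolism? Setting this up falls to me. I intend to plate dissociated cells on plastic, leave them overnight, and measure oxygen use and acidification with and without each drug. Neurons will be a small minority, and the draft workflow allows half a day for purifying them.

Scarcity alone doesn't justify that half day. Adult rat cultures kept overnight with cytosine arabinoside lose most of both signals when their few neurons are removed. Whether or not cell size is the reason, I can check pig cells the same way.

I'll wash neurons off drug and vehicle sister wells soon after plating, assay them beside mixed wells, and count with NeuN and DAPI. The washed rate, scaled to the mixed well's non-neuronal count and divided by its rate, approximates the non-neuronal share. I'll try purification only if that could explain a drug's effect.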